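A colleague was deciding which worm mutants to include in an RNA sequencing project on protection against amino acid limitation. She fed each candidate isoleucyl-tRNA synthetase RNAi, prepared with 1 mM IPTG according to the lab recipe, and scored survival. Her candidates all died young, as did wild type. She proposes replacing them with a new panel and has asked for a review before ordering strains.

Discarding these candidates could remove the very genes the project seeks. When an essential enzyme is depleted severely, even worms with intact defenses may die quickly, so matching curves cannot exclude protection. She should repeat with weaker induction, testing 0.25 and 0.1 mM IPTG beside the original dose and adjusting the plates accordingly. The useful condition leaves wild type with roughly 80–85% of its empty-vector lifespan. Mutants that lose a larger share of their own control lifespan under that condition are the ones to sequence.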